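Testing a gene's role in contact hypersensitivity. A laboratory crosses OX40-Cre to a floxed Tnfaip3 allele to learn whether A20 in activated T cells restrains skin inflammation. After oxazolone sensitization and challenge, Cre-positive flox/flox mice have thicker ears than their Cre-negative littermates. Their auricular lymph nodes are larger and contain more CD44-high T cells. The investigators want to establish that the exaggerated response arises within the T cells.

These animals must be regarded as combined T cell and keratinocyte knockouts, because OX40-Cre also recombines widely in normal epidermis and hair follicles. Altered keratinocytes can inflame the skin, enlarge its nodes and activate entirely normal T cells. Every observation above could therefore originate in either compartment, and Cre-negative littermates differ from the mutants in both.

Begin with the breeding. Transmit a single Cre copy through the mother, since the male germline often recombines, and add a Rosa26 Cre reporter. Expect ear biopsies to show a substantial deleted band alongside the floxed band. Before calling this germline deletion, test sorted B cells and Cre-negative littermates.

Next, examine the reporter in ear sections from healthy Cre-positive mice. Antibody staining for OX40 will not do, as recombined skin can stain negative. Measure Tnfaip3 deletion in sorted keratinocytes and T cells. Epidermal activity has been shown only with reporter imaging and one floxed gene, so its extent for this allele needs checking.

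The essential experiment uses the bred mice as donors. Reconstitute irradiated, congenically marked, Cre-negative hosts with Cre-positive flox/flox marrow, and give a control group Cre-positive marrow with wild-type Tnfaip3. Allow eight to twelve weeks, verify chimerism, and then sensitize and challenge. Choose Rag-deficient hosts if residual host T cells could conceal the effect. To rule out other marrow-derived cells, transfer purified T cells, using large numbers to reduce activation caused by lymphopenia. Also transplant wild-type marrow into mutant and control hosts to test the epidermal contribution.

Excess swelling that tracks the donor supports a T cell mechanism, whereas swelling that tracks the host points to skin. Spontaneous enlargement confined to skin-draining nodes, with normal spleen and mesenteric nodes, is a further warning. Intact mice may be adequate if the allele remains unrecombined in keratinocytes or its loss there demonstrably leaves the response unchanged.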